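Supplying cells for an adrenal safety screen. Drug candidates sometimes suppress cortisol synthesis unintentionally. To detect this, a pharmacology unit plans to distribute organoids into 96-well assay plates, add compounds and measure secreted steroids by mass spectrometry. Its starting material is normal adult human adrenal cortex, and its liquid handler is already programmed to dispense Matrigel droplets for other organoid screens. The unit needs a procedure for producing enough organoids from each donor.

Expand these cells in matrix-free suspension, bypassing the droplet program. Gel droplets favour stem cells that generate organoids individually. Adult adrenocortical cells have restricted proliferative capacity and form organoids by joining together, a process that gel probably hampers. When embedded, they tend to grow adherently, and most fail to carry through passaging.

1. Treat 24-well plates with 1.6% Pluronic F-127 in PBS for two hours at room temperature. Wash twice with PBS.
2. Mince the cortex and digest it in 1,000 U/mL collagenase I for 30 minutes at 37°C. Quench with 10% serum and strain at 70 µm.
3. Supplement advanced DMEM/F-12 with B27, GlutaMAX, HEPES, antimicrobials, 1.25 mM N-acetylcysteine, 10 mM nicotinamide, 500 nM A83-01 and 5 µM Y-27632. Add 200 ng/mL WNT3A, 500 ng/mL R-spondin1, 50 ng/mL each of EGF and FGF2, 25 ng/mL FGF7 and 100 ng/mL FGF10.
4. Dispense about 30,000 cells per well in this medium alone.
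5. Exchange medium every three days, setting aspiration to spare the aggregates. Floating organoids should form within a week, and spreading cells suggest a faulty coating.
6. Choose each donor's split ratio and timing from the ratio of cells recovered to cells seeded.
7. Transfer organoids to low-adhesion assay plates by passage three. They may look healthy for months after expansion has slowed, so larger screens need more starting wells.

Before screening, verify that ACTH increases cortisol. Most cells should express NR5A1 and CYP11B1, with abundant lipid droplets, while few should express SULT2A1 and almost none CHGA.

The organoids mainly resemble zona fasciculata, lack zonation and a medulla, and are untested for aldosterone disorders. The preference for suspension rests on limited evidence and may not apply to fetal, animal or pluripotent-derived cells. If automation demands a matrix, first compare its recovery after passaging against suspension, using a spare aliquot.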